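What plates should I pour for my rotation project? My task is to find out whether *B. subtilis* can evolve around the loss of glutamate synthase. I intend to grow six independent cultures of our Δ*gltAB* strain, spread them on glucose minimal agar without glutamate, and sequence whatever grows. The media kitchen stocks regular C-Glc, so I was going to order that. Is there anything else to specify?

Order the C-Glc with 134 mM ammonium sulphate and 74 mM urea, both as final concentrations. CGXII agar with those amounts is also suitable.

The regular recipe has only 25 mM ammonium sulphate, and on it about 10⁷ Δ*gltAB* cells produce no suppressors even after eight days. You could finish your rotation believing that there is no way around the deletion. Raising the ammonium makes suppressors recoverable, and including urea as well gives the best yield.

Wash each culture, put about 10⁷ cells on each plate, and leave the plates at 37°C for eight days. By the third day, expect mutants that have derepressed aspartase, usually by inactivating AnsR. Some will also have a mutation in the fumarase gene *citG*. Aspartase gives them an alternative, less efficient way to assimilate ammonium.

Don't discard the plates after that first harvest, because slower colonies can have extra copies of *ansB*, which a list of point mutations would miss. Send both fast and slow isolates for sequencing, and ask for coverage plots along with the variant calls.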